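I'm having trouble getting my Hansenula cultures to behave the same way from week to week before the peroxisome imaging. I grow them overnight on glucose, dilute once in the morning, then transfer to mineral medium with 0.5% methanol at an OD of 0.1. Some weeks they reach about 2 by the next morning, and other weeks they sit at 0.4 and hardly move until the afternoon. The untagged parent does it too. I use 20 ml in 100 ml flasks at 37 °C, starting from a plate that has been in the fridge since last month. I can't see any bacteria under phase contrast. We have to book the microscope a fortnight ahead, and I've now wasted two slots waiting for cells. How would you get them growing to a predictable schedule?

Your precultures are probably reaching methanol in different states, and one morning dilution won't reliably clear stationary-phase lag.

1. Streak from frozen stock weekly, since ageing plates add lag.
2. Preculture in mineral medium with 0.5% glucose at 37 °C and 200 rpm or more.
3. Dilute to OD 0.1 and regrow to about 1.5 three times, diluting further for overnight steps. Doubling takes roughly an hour.
4. Spin down exponential cells and resuspend at OD 0.1 in prewarmed medium with fresh methanol, since leftover glucose represses induction.

If the lag persists, replace the vitamin and trace element stocks and check the pH and any auxotrophic supplements.

Rehearse once to time the growth, then start three flasks three hours apart before each booking. Cells fixed beforehand make a useful backup.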